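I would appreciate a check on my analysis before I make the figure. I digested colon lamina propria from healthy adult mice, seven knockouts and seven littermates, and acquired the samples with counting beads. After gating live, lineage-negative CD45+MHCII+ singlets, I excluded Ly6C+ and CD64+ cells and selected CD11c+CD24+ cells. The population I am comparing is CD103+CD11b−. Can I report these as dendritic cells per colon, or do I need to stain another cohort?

You can report them from the data you have. CD64 exclusion falls short in mouse colon when the target is the CD103−CD11b+ gate. About 30% of that gate is CD14+, a mixture of CD26+ dendritic cells and CD26− atypical macrophages, and separating them takes CD14 and CD26 together. Your cells are CD103+CD11b−, so those macrophages fall outside your gate and the standard definition serves.

1. Set the CD103 and CD11b boundaries with your staining controls, and apply them consistently to both genotypes.
2. Calculate recovered cells as gated events multiplied by beads added, divided by beads acquired. Then divide by the fraction of the digest you stained.
3. Check that viability and the length of tissue taken were similar between groups, since both affect recovery.
4. Plot one value per mouse and give the difference between genotypes with its confidence interval.

Label the figure as CD103+CD11b− dendritic cells recovered per colon, and show the gating sequence. This question does not call for extra antibodies or another cohort.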